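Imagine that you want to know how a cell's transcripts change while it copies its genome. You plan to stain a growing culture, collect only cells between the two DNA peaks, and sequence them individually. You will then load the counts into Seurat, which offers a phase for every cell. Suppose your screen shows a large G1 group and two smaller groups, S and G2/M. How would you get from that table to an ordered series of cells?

A cell in S-phase has a partly replicated genome, and you can measure that whatever its RNA is doing. Seurat sees only the RNA. It calculates an S score and a G2/M score, and if both fall below zero, it says G1. It never looks for a G1 marker.

Take CBMS1 mouse embryonic stem cells in 2i/LIF, confirm by DNA that they are in S, and score them alone. Most are called G1. The few S calls are early S, and the few G2/M calls are late S. Human hTERT-RPE1 cells get fewer false G1 calls, yet late S is still called G2/M. Filter on those names and you throw away replicating cells. The human tumor markers may suit the cells poorly, or relative scoring may mislead when every cell is in S.

For another line, you check. Sort a sample the same way, record each cell's DNA content, and score as usual, mapping the human symbols if you work in mouse. Are clearly mid-S cells often called G1? Then you are affected, and your first attempt should be to assign phase from the DNA readings.

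Now, how do you order them? One workable way is to sequence DNA and RNA from each cell. About four million DNA reads per cell will do, in bins of 40–80 kb. Set aside X and abnormal chromosomes, and call replicated regions by copy number against G1 controls. Take cells that are 10–90% replicated, and fit each gene's log expression against percentage replication with a generalized additive model. Genes passing a false discovery rate cutoff of 0.01–0.05 become your progression markers. Validate them in independent data from the same cell type, because such markers do not transfer between the two lines I mentioned.

So when that large G1 group appears, believe the DNA and keep your cells.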